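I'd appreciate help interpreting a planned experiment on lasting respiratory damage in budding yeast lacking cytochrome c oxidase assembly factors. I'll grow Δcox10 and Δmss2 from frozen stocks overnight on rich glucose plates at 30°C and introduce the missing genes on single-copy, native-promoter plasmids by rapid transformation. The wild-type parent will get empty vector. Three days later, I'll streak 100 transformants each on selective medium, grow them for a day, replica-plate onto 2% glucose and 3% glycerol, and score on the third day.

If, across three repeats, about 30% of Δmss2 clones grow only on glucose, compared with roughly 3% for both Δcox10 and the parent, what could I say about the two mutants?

Growth on glycerol requires both the nuclear assembly factor and functional mitochondrial DNA. Returning the gene repairs the nuclear defect but cannot restore a lost or deleted mitochondrial genome, so each transformant reports whether its founding cell could still recover respiration.

Transformation and growth on glucose can themselves yield petites, but all three strains share that handling, and the parent puts the background at about 3%. A faulty MSS2 plasmid is also a poor explanation, since the clones were kept under selection and the same construct rescues 70% of them.

You could therefore say that about 30% of your Δmss2 population has a lasting respiratory defect, roughly ten times background, whereas the Δcox10 defect is essentially fully reversible. With about 300 clones per strain, that gap is far beyond sampling error. Lacking cytochrome c oxidase is thus not sufficient to cause the damage under these conditions. The unrescued clones are most likely rho⁻ or rho⁰, which you can establish by crossing them to a rho⁰ tester with wild-type nuclear respiratory genes: the diploids should still fail on glycerol.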